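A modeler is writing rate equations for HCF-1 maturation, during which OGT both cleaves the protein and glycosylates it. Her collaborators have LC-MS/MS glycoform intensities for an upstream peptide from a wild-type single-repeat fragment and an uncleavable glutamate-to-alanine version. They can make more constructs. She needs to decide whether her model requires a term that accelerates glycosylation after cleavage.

Glycosylation reflects both enzyme availability and any cleavage effect. Schematically, the mutant-to-wild-type ratio is R = A × C, where A represents altered availability and C represents losing cleavage.

Replacing the glutamate tightens OGT binding and probably traps it, lowering A by a poorly known amount. R can therefore fall even when C equals one.

Isolating C requires A near one. Because the upstream region recruits OGT independently, disrupt docking instead: mutate repeat threonines 17, 19, 21 and 22 to alanine. Confirm with a repeat deletion. If both abolish cleavage and R stays within replicate variation of one, omit the term.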